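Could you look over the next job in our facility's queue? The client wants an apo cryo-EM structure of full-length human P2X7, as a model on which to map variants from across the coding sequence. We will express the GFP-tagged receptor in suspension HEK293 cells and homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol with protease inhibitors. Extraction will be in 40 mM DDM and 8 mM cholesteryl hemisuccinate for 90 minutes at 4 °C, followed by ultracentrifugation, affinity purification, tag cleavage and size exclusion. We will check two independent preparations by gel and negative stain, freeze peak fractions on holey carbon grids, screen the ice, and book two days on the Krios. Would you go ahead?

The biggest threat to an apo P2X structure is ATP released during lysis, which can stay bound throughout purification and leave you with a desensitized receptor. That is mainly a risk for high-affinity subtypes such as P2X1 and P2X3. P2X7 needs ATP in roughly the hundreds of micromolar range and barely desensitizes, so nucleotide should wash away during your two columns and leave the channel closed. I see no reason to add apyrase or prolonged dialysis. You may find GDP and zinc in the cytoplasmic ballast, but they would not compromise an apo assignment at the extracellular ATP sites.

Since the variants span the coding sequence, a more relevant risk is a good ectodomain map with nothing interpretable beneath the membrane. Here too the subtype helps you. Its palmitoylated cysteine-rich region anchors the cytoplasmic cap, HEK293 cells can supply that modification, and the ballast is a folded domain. An anchor depends on what it sits in, however, so will it still hold once this detergent mixture replaces the membrane? General principles give no reason to distrust your recipe. The warning comes solely from limited experimental evidence on the human receptor, which needs more cholesteryl hemisuccinate than its rat and mouse counterparts. Extracted with 8 mM, it can yield a convincing ectodomain and pore with little density beneath them. Extra sterol may stiffen the micelle around the anchor, but that is speculation. Your gels and negative stain could look excellent while many of the client's variants ended up outside the model.

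I would change the extraction first, to 17 mM cholesteryl hemisuccinate with the same 40 mM DDM. Treat that as a concentration that has worked, since the minimum is unknown. To confirm it in your hands, classify a small initial dataset in 3D and check that a good share of particles shows the cap and ballast. If so, proceed with the two days of collection.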